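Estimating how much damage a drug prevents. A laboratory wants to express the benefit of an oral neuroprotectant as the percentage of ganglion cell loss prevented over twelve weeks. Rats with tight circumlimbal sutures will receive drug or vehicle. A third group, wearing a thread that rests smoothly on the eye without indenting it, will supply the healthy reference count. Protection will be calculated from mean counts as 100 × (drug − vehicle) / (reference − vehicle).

Taken at face value, this percentage could overstate protection. A smoothly resting thread often raises pressure within three to five weeks, even in adults with normal postoperative readings. Reference eyes then lose cells, shrinking the denominator.

Tie reference loops very loosely, so that gaps remain visible above the conjunctiva once the knot is finished. Record awake pressures weekly at the same hour. Because some loose loops also fail, admit eyes to the reference mean only under a preset rule, such as at least 80% of readings below 20 mmHg, and report those excluded.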